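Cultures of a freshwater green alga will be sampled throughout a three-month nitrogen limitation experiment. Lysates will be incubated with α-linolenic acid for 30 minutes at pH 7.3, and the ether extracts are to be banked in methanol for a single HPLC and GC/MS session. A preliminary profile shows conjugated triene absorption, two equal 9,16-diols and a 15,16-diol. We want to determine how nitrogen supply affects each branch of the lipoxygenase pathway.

The diol pattern suggests an allylic epoxide, so we will revise the storage arrangements. Although leukotriene A4 hydrolyzes in seconds, the 15,16-epoxytriene from α-linolenic acid apparently survives comparable incubation and extraction in part. Banking it in methanol would slowly generate equal amounts of two 9-methoxy-16-hydroxy diastereomers, and differences in sample age could then resemble an effect of nitrogen.

1. We will extract with minimal acid exposure, remove water and evaporate without heating.
2. One portion will be analyzed promptly. Another will be stored in about 1 mL of dry acetonitrile at −80°C under argon, in amber glass with a PTFE-lined cap. A third will be kept in methanol.
3. Methanol contact during reduction and esterification will be brief. We will avoid acidic aqueous eluents, which may open the epoxide.
4. Reduced methyl esters will be separated on silica with 0.7% isopropanol in hexane at 210 nm, followed by 5% at 270 nm. The expected order is the 13-hydroxide, any epoxy alcohol, the methoxy pair, the 15,16-diol and the 9,16-diol pair.
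5. Because adducts and diols share a chromophore, we will identify them by GC/MS as trimethylsilyl ethers, before and after hydrogenation. Their calculated masses are 324 and 310, respectively, or 410 and 468 as silylated methyl esters. The predicted C9 fragments after hydrogenation are m/z 201 for adducts and 259 for 9,16-diols.
6. A 1:1 methoxy pair that increases in methanol and is absent from acetonitrile will indicate surviving epoxide. We will report the pair as solvent artifacts and estimate epoxide formation as adducts plus hydrolysis diols within the same aliquot. The 9,16-diols alone will not count as proof, since double dioxygenation can also produce them.

Survival has been inferred from products in only one enzyme system, and the epoxide may hydrolyze completely in our lysates. Its half-life, surviving fraction and reaction rate in cold methanol are unknown, so we will apply no fixed correction. Aprotic storage is untested and will be checked against the fresh portions.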